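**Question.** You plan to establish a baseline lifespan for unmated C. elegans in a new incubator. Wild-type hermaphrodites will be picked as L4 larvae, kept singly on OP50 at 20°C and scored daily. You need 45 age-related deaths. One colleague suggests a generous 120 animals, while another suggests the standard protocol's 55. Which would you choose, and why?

**Model answer.** The smaller number relies on an inherited loss rate, which misleads when its source differs from its target. Thus a coral radiocarbon reference that reads higher than local fish makes those fish seem too young.

Among worms, the corresponding mismatch arises with spermless females. Over half of virgins can rupture at the vulva, and half of briefly mated females can suffer internal hatching, leaving 40–45%. Results vary between laboratories, so anyone using females should check locally.

These unmated animals, however, are self-fertile wild type under standard conditions, exactly what the protocol describes. Expect over 90% retention, or about 51 deaths, and start 55.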